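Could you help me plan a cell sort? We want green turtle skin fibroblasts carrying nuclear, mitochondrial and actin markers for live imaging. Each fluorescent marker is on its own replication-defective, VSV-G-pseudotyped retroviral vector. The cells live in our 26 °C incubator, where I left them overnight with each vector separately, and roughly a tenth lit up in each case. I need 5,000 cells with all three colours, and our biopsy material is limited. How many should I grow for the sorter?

Most people would first scale up the culture or concentrate the vectors. However, with independent infection, the fraction receiving k vectors is pᵏ, where p is the single-vector efficiency. At p = 0.1, you would need five million cells before sorting losses.

Raise p first by infecting at 37 °C. These mammalian vectors work poorly at 26 °C, possibly because their enzymes need warmth, and sea turtle fibroblasts can tolerate one warm night. If p reaches about a third, one cell in 27 carries all three markers, and you need only about 135,000 cells before losses.

The evidence across species is thin, so pilot one marker at 26, 30 and 37 °C in replicate wells, holding vector batch, dose and exposure constant. At each temperature, include vector-free wells with and without polybrene to distinguish heat damage from reagent toxicity. Choose whichever gives the most viable fluorescent cells that resume dividing. If 37 °C harms them, shorten the exposure or use 30 °C.

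Then proceed at biosafety level 2:

1. Grow the cells at 26 °C to about 40% confluence in six-well plates.
2. Add 2 mL per well, starting with equal parts pooled, filtered supernatant and complete medium, plus 4–8 µg/mL polybrene.
3. Incubate at 37 °C in humidified 5% CO₂ for 12–20 hours, unless your pilot favoured gentler conditions.
4. Replace the inoculum with 2 mL of fresh medium and return the plates to 26 °C for all further growth.
5. Score fluorescence at about three days and again at five to seven days.

Pooling dilutes each vector, so size the final culture from the triple-positive fraction you actually measure, with a margin for sorting losses. Before imaging, confirm all three proteins and compare karyotype and morphology with the parental cells.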